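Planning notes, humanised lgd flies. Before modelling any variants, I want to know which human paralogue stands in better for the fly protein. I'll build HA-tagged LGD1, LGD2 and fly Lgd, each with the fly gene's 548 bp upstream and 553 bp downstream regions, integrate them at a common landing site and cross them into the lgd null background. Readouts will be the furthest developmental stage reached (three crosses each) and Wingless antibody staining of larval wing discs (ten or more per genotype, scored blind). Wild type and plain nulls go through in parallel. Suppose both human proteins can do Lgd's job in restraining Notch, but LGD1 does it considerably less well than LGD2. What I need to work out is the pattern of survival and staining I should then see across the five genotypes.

Lgd works with the ESCRT-III protein Shrub to move Notch into the internal vesicles of endosomes. Without it, Notch lingers on the limiting membrane and is activated without ligand. In the wing disc, Notch normally drives a narrow Wingless stripe along the dorsoventral boundary, so the spread of that stripe reports how much Lgd activity is missing. Survival is a broader test, since it needs enough activity in every essential tissue.

Could expression differences scramble the ranking? All three constructs share their regulatory regions and landing site, so at equal copy number transcription should be similar, and rescue should reflect how well each protein serves in the fly. The fly Lgd construct also checks that the short flanks and HA tag permit rescue.

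I should therefore see a graded series.

Wild type will give normal adults, with normally sized discs and a narrow Wingless stripe.

Plain nulls will die around the early pupal stage. Their discs will be overgrown, with Wingless spreading across much of the pouch.

Nulls carrying fly Lgd should reach adulthood and have essentially wild-type discs.

Nulls carrying LGD2 should match or approach the fly Lgd rescue, with adults emerging and a narrow stripe.

Nulls carrying LGD1 should be partly rescued. They should develop further than plain nulls, perhaps dying as pharate adults or giving a few escapers, with less overgrowth and less ectopic Wingless. The exact stage depends on how much activity LGD1 retains. The two readouts may have different thresholds, so discs could look nearly normal in animals that still fail to eclose.

The expected order is wild type ≈ fly Lgd ≥ LGD2 > LGD1 > null. Seeing that across the three crosses and the blind scores would make LGD2 my choice for modelling variants.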